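Dear student,

A cultured cell labelled "cycling" in the morning may be resting by night, pushed there by the very stress being tested. It then survives better, but its survival is credited to the cycling group, so rest looks less protective than it is. Any label covering different behaviours can yield a figure that misdescribes its members. I thought of this on reading your question.

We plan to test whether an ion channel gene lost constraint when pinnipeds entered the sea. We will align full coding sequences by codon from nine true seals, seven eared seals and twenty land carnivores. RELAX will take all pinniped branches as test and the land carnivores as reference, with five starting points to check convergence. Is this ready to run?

Your plan assigns one number to a group defined by ancestry and habitat, neither of which guarantees a common response. When members of such a group diverge, one part's change is diluted or outweighed by the rest.

"Pinniped" is your "cycling", and the two families are the possible fates inside it. RELAX fits them one exponent, K, which falls below 1 for relaxation and exceeds 1 for intensification. The damage can go beyond the shrinkage seen in the dish. One family can drive significant intensification while the other is significantly relaxed, and all five starts could agree on that answer.

So test the families separately before you report intensification or dismiss relaxation. Define them now, and run each, internal branches included, against the same land carnivores. Specify that reference explicitly and leave the other family unlabelled. Correct for multiple tests, then compare the K estimates. If their directions agree, keep the pooled summary. If they conflict, report each family and make no claim about pinnipeds as a whole.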